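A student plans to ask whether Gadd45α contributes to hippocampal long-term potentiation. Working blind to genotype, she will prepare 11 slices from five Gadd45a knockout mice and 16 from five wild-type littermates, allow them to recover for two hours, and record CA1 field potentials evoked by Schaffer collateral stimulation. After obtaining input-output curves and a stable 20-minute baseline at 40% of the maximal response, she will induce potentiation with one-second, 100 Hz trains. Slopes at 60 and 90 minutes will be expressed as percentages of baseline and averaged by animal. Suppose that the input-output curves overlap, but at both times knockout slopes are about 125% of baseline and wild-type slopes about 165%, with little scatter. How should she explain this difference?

Overlapping input-output curves argue against weaker basal transmission, and blinding, littermate controls and averaging by animal make the comparison sound. Could knockout synapses simply fatigue faster during the trains? Nothing here suggests so, and both groups receive identical trains from matched baselines. Any such difference would itself be a consequence of losing the gene, so it would help explain the deficit while leaving the gene's contribution intact. Knockouts retain a 25% increase against 65% in wild types, or roughly two-fifths of normal potentiation, at both times. She should conclude that Gadd45α is needed for full LTP at Schaffer collateral–CA1 synapses under this protocol, acting on its induction, its maintenance or both.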